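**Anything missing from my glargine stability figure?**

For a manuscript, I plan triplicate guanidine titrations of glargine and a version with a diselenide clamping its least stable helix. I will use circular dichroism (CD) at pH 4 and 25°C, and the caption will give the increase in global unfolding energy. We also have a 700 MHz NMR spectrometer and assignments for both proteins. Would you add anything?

Yes, book that spectrometer for hydrogen exchange. With your modification, converting the two-state CD gain through exp(ΔΔG/RT) predicts about five times the core protection, yet the most protected amide gains under 1.5-fold. Triplicates won't close that gap, and which technique is nearer the true global gain is still an open question.

Take serial TOCSY spectra of each protein at 60 μM in D2O containing 10 mM deuterated acetic acid, pH 3.0, at 25°C. Expect mostly dimers. If they blur the amides, switch to 10% deuterated acetic acid at pH 2.1, which weakens dimers and sharpens peaks but can conceal local protection differences. The discrepancy survives weakening the dimers.

Above all, run your CD in whichever buffer, pH and temperature you choose for exchange. Staying at pH 4 would leave an extra variable in the comparison.

Fit the slowest core amide's decays and calculate RT ln(k_glargine/k_clamped). Put both energies in the figure. Keep your caption if they match within error, and if exchange falls well short, reword it to give two method-specific estimates.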